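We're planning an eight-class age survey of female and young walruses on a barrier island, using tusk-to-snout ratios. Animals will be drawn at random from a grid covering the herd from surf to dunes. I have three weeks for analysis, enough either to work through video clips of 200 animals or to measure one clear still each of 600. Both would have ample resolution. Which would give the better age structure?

Best answer: People will warn you that youngsters bunch near the water, but your grid spans the whole herd, so that's covered.

What separates your options is whether you get any choice of viewing angle. Turn a rod out of the plane of a picture, in either direction, and its image shrinks. Since those errors all have the same sign, tripling the sample merely tightens the interval around a wrong answer.

Your rod is the tusk, and a shorter tusk means a younger score. With 600 stills, older females would leak down into the middle classes, making a hump that you might take for several years of strong recruitment.

Take the 200 clips. A still can be perfectly clear and apparently well aligned while the tusk is foreshortened, and you usually find out only by watching the head move. Record about 40 seconds before and after each selection frame, keep looking after you've found a passable view, and measure where the tusk lies closest to a right angle with the sight line. As a rough guide, from thin evidence, one fine assignment in three changes on a second view, against one in twenty with three broad classes. Score a subsample from both first and best frames, and pool any classes that prove unstable. If you end up using the stills after all, report 0–2, 3–5 and 6+ years, and say that the ratio of 3–5-year-olds to adults is probably too high.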